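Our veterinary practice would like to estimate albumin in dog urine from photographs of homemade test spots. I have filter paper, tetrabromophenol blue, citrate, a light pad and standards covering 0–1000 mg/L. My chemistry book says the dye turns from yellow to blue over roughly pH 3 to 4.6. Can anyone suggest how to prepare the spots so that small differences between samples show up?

Most people would pick pH 3 for a yellow blank, but on paper pH 4 can give two to three times the slope. Dry 5–10 mM dye and 250 mM citrate separately, and compare triplicate calibrations at pH 3, 4 and 5, reading the red channel at 15 minutes. Choose by slope and linear range. Urine can override this buffer and read falsely high, so compare standards in urine and saline. If they disagree, try 500 mM at pH 4, or return to pH 3. Extra citrate costs sensitivity, and canine performance needs confirming with spiked samples.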